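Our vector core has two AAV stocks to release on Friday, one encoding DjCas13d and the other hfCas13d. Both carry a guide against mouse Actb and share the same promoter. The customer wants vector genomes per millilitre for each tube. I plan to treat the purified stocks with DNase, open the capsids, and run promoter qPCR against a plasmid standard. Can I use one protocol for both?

A genome titre comes from amplifying DNA that capsids have protected from DNase. The enzymes' difference concerns expression in cells: against abundant RNAs in transfected 293FT or neuro-2A, DjCas13d typically disturbs hundreds of genes and hfCas13d far fewer, although labs' results vary and users should check their own cells. You are counting packaged DNA, so that difference does not enter your measurement. Run replicate dilutions of both stocks with a linearised standard and no-template controls, correct for dilution, and report both titres from the same protocol.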